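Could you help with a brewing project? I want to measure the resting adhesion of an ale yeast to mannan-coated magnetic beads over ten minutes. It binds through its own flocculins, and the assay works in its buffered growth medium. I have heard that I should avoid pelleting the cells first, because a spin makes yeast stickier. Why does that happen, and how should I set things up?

In S. cerevisiae displaying the adhesin Als5p, one spin and gentle resuspension raises initial adhesion and aggregation about 1.7-fold. It happens even in unchanged medium, but the cause is unsettled. Activation by vortexing depends on the amyloid-forming sequence of Als5p, and shear during pelleting and resuspension may act similarly, gathering adhesins into patches that grip harder. Alternatively, packing may create lasting clumps, so that each bead collects more cells.

Your flocculins fall outside that established case, so treat a spin as a possible influence. Leaving it out costs you nothing and avoids both routes.

Grow at least two cultures in your buffered medium and sample them at a consistent density. Gently pipette three aliquots from each directly onto the mannan beads, keeping them away from the vortexer. Hold the bead-to-cell ratio, temperature and shaking constant for the ten minutes, then collect the beads magnetically and quantify the attached cells. Use those never-pelleted samples as your ale yeast's resting value.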